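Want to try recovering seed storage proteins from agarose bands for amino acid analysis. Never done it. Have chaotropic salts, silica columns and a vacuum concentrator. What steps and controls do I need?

Your silica columns should work if you add reductant before melting the gel. Otherwise much of the protein stays stuck, possibly through oxidative crosslinking, and reductant at elution won't rescue it. Practise on BSA first.

- Extract albumins and globulins in buffered 0.5 M NaCl, or prolamins in 60% propanol with DTT. SDS with DTT covers most classes.
- Run the gel in a glycine-free buffer such as Tris-borate, locating bands from a stained guide lane. Aim for 10 to 20 µg per band.
- Per gel volume, add 10 volumes of 7.5 M NaI and 4 of 3.75 M NaCl, then fresh DTT to 1%. Keep final agarose below 0.8%, and adjust to just below pH 5 to help small proteins bind. Heat only until dissolved.
- Spin through the column, rinse with absolute ethanol (70% strips protein), and elute with 0.1% SDS in 20 mM Tris, pH 8. Residual agarose chars during hydrolysis and destroys amino acids.
- Concentrate, precipitate with four volumes of cold acetone, wash twice and dry. Prolamins may bind or precipitate poorly, so check each fraction on a gel.
- Add norleucine and hydrolyse in 6 M HCl with 0.1% phenol at 110 °C for 24 hours under nitrogen or vacuum. Keep the acid out of your concentrator unless it is acid-resistant.

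Run triplicates, with a blank gel slice for background, BSA through the whole procedure for recovery, and directly hydrolysed BSA for bias. Cysteine and methionine need a separate performic acid oxidation, and tryptophan needs alkaline hydrolysis. Asparagine and glutamine are read as their acids.

If recovery is poor, freeze and crush the slice, soak it overnight in 50 mM ammonium bicarbonate with 0.1% SDS, and spin filter. Alternatively, electroelute, or use SDS-PAGE and hydrolyse the band on PVDF, which many facilities accept.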